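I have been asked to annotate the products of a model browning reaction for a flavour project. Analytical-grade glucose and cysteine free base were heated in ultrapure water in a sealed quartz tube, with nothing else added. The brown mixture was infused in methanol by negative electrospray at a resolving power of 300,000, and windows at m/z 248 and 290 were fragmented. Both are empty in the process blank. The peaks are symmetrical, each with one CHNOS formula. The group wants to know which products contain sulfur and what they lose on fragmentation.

The usual route is to assign CHNOS formulas and keep only the losses that fit inside them, and its flaw is that it can never reveal an element I left out. At this resolution, ions within about 1 mDa merge. In a natural extract, a tidy sulfur assignment could therefore cover an ion containing phosphorus, chlorine or fluorine. There I would match measured precursor-minus-product differences against losses containing those elements, and read the contradictions before filtering.

But such ions need a source of those elements. This tube held only glucose, cysteine free base and water, and the blank shows no background in either window. CHNOS is the full inventory, so the usual route is right.

I will recalibrate on CO₂ and H₂O losses, assign the precursors with CHNOS, and accept fragments whose atom counts do not exceed those of a candidate precursor. Then I will tabulate the sulfur-containing formulas with their compatible losses. My report will mention that each formula may cover several isomers, and that a fragment may fit more than one precursor in its window.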